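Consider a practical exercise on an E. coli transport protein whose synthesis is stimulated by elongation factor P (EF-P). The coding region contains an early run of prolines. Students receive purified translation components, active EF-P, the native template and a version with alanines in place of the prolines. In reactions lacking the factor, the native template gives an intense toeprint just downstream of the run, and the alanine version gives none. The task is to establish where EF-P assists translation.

The design depends on whether the hindered ribosome remains on its message. At some early acidic motifs served by the factor EttA, no toeprint appears without the factor, probably because ribosomes detach. Revealing those sites calls for the ATPase-deficient trap EttA-EQ2. Here, the factor-free reaction already gives an intense, motif-dependent band. The complex is stable enough to see, so a direct comparison is appropriate and no trap is needed.

Translate each template with buffer and with active EF-P, keeping all other conditions equal. Mark initiation with retapamulin, and include ribosome-free reactions to identify stops caused by RNA structure. Extend the primer and resolve the products beside sequencing ladders. Assign the P-site codon by counting about 15–16 nucleotides upstream from the internal band.

If EF-P weakens or clears that band while full-length protein increases, conclude that it relieves a stable stall at the proline run. The protein measurement guards against a band fading merely because translation has failed. Finally, use individual substitutions in a reporter to determine which residues create the requirement.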